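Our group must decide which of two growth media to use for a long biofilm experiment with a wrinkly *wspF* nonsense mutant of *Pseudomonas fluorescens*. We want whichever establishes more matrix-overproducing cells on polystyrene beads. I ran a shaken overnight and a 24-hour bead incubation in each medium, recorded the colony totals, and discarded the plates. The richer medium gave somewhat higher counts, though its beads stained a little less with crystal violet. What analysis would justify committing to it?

Most people would run a t test on the log totals and choose the higher medium. That compares all recovered cells, whereas your decision concerns wrinkly ones. A *wspF* culture can turn roughly one to two fifths smooth over this schedule, probably through suppressors that relieve matrix costs, and smooth cells appear on beads too. If your media favor them differently, the ranking could reverse. Arithmetically, a bead that is two fifths smooth needs a total one third higher just to tie with one that is one fifth smooth.

Repeat the comparison with colony types scored at both ends.

1. For each medium, found at least three cultures from individual wrinkly colonies, allowing only one overnight.
2. Disperse the aggregates to get a representative inoculum. Test 10 seconds of sonication at 30% amplitude, confirming in both media that clumps break and cells survive.
3. Plate each inoculum and record smooth / (smooth + wrinkly).
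4. Make 1:100 dilutions in tubes with two beads apiece, then shake for 24 hours at 28°C.
5. Vortex one bead, check for clumps that would hide wrinkly cells, and plate. Classify colonies using the ancestor grown for the same time.
6. Give the remaining bead 15 minutes in 0.1% crystal violet and three washes. Extract with 95% ethanol and read at 590 nm. Staining reflects the entire mixture, so it cannot replace scoring.
7. Convert each type to colony-forming units (CFU) per bead as colonies × dilution factor × recovery volume / plated volume. Tabulate total CFU, wrinkly CFU and the smooth fraction by replicate.

Base your choice on the difference in log wrinkly CFU and its confidence interval, remembering that this is performance within a mixture. If smooth cells are already common in the inoculum, a shorter preculture is worth trying, though its benefit is unproven. If they rise in the bead tubes, keep monitoring them throughout the long experiment. Restreak several to verify inheritance, and sequence *wspF* if you need to separate suppressors from revertants or ancestral contaminants.

My suggested range is poorly established across media and alleles, so let your measured fractions decide.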